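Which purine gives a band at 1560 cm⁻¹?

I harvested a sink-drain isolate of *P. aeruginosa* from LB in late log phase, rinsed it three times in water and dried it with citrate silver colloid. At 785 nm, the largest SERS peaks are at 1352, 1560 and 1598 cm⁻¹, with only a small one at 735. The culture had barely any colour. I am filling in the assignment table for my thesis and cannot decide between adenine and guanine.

Check pyocyanin before entering either. Rinsing removes the pigment outside the cells, but drying them with silver appears to liberate what they still contain. That contribution does not follow broth colour. A pale late log culture can give a pyocyanin spectrum, while a green overnight culture gives hardly any.

Dry pyocyanin, adenine, guanine and uracil standards with your colloid and compare the full patterns. A mainly nucleobase spectrum should have prominent bands around 663, 735 or 799 cm⁻¹.

Next, inoculate at OD 0.15 and sample at roughly 3, 6 and 24 hours, in triplicate on three days. Bring every sample to OD 0.3 before washing, because cell density also alters the pattern. Run colloid, sterile LB, the filtered final rinse and supernatant from an undried cell and colloid mixture. If only the dried cells show your peaks, release on drying is the likely source.

This explanation rests on little evidence and isolates differ, so assign the peaks only once the standard matches, and state the harvest time in your table.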